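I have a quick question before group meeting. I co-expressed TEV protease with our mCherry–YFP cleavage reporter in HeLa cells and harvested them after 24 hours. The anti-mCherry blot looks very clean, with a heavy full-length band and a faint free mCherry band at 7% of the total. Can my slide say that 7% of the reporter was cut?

Write "7% of mCherry signal; cleavage may be much higher" instead. Even clean blots can under-detect free mCherry so badly that true cleavage is five or more times the apparent value. Evidence across setups is thin, so test yours. Probe the same lysates with anti-GFP for the YFP half, and measure FRET loss against uncut and fully cut controls. To calibrate, blot equal amounts of those controls together and calculate k = product(fully cut)/precursor(uncut). Your cleaved fraction is then product/(product + k × precursor).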